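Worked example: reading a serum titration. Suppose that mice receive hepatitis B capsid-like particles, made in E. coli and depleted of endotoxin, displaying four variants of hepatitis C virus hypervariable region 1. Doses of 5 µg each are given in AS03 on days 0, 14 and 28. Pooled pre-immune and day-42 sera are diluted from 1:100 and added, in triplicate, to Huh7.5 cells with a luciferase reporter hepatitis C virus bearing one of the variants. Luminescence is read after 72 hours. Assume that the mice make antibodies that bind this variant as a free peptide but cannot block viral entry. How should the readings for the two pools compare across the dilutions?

Luminescence here reports how much virus enters and replicates, so antibodies that bind the free peptide without blocking entry have no obvious way to lower it. The question is whether anything else distinguishes the two pools.

The mice will make plenty of antibody against the hepatitis B carrier, but neither the reporter virus nor Huh7.5 cells contain that antigen. Adjuvant-induced cytokines or acute-phase proteins could affect infection, but they would have to persist for two weeks after the last dose and remain active at 1% serum or less. That is unlikely, since those responses largely subside within days.

Ordinary serum components, particularly lipoproteins, can also shift hepatitis C infectivity up or down. Any such effect should be similar in both pools if they were handled alike, and should fade with dilution.

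You should therefore expect the two curves to overlap within assay scatter, with day-42 readings near 100% of the pre-immune readings at each matching dilution. Both may depart somewhat from the no-serum value at 1:100 before converging on it. There should be no immune-specific, dose-dependent fall in signal, so you would report a 50% neutralization titre below 1:100, even if the peptide-binding titre is high.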